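Counting Hi-C reads is meant to reveal whether a cell line carries its two X chromosomes in equal numbers. Because those reads record DNA contacts, however, they reflect more than abundance. The inactive X is overcounted, possibly because of how it folds, and can seem to be present in excess.

Mutual information between spike trains is meant to find neurons that excite one another. It rewards any predictability, including one cell falling quiet after another fires. Unconnected pairs with opposed activity therefore crowd the top ranks.

In both, an irrelevant characteristic earns points that are then credited to the property being sought.

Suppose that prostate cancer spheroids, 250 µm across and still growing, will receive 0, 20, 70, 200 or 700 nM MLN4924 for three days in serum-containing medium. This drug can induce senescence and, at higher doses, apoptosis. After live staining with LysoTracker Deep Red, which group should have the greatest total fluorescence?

These groups will also differ in something that earns points regardless of the property sought.

| Score | Read as | Also raised by | Favoured group |
|---|---|---|---|
| Hi-C reads | Copy number | Possibly folding | Inactive X |
| Mutual information | Excitation | Opposed firing | Anticorrelated pairs |
| Total Deep Red | Senescence | Living tissue | Untreated spheroids |

Taken as a senescence score, the total would thus make the controls look most senescent.

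**What to remember.** Total Deep Red in these spheroids is a viability readout. The dye sits in the living outer layers, and the small gain in mean intensity on arrest cannot make up for lost growth. Expect vehicle at or near the top and no intermediate peak. In a sensitive line, about half the signal is gone by 70 nM, ahead of overt death.

**What to do.** Include a caspase-3/7 probe during treatment, then stain with 20 nM dye for about eight hours. Fit a falling curve and compare it with same-well ATP. Tentatively read smaller, intact spheroids with preserved mean intensity as arrested, and dim, caspase-positive ones as dying.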